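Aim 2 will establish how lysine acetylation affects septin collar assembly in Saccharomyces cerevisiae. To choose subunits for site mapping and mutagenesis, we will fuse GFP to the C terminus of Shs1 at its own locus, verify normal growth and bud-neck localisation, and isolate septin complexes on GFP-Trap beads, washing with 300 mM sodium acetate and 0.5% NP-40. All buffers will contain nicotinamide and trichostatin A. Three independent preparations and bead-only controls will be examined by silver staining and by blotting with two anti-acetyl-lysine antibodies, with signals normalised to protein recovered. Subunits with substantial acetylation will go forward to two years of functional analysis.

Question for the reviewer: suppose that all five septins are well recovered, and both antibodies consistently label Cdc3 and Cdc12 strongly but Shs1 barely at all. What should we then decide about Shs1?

Shs1 would be the subunit with almost no signal, and it is also the only subunit carrying GFP. The fusion places a folded protein at the end of its long, flexible C-terminal tail, a plausible region for regulatory modification. GFP could hinder an acetyltransferase there or alter the tail's contacts, lowering acetylation on Shs1 while leaving Cdc3 and Cdc12 untouched. The proposed checks would not reveal this. Shs1 is largely dispensable for growth under ordinary conditions, and it could reach the bud neck without being normally modified.

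Several other explanations are much less likely. Good recovery and normalisation exclude a simple shortage of protein. Nicotinamide and trichostatin A cover the main deacetylase classes, and the strong neighbouring signals argue against general loss during isolation. The acetate wash should not acetylate lysines, because free acetate is not an activated donor, and it will be gone before the antibodies are applied. The tag also moves Shs1 well away from Cdc3 on the gel, so confusion between those bands is unlikely.

Agreement between two antibodies reduces the chance that sequence preference has hidden a site, although it does not eliminate it. More importantly, both antibodies and all three preparations examine the same fusion. I would therefore be fairly confident that Shs1-GFP carries little detectable acetylation, but considerably less sure about native Shs1. The tag may well be harmless, yet this design cannot show that, and the assumption would determine two years of work.

I would advance Cdc3 and Cdc12 and leave Shs1 undecided until it has been measured untagged. The applicants should isolate complexes through a core subunit such as Cdc10, which is preferable to Cdc11 because Cdc11 and Shs1 compete for the terminal position. Since untagged Shs1 migrates near Cdc3, whose strong signal could be mistaken for its own, acetylation should be assigned by mass spectrometry with adequate coverage of the tail. If native Shs1 also shows little acetylation, it can reasonably be set aside for these growth conditions. If it is substantially acetylated, it should go forward with the other two.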